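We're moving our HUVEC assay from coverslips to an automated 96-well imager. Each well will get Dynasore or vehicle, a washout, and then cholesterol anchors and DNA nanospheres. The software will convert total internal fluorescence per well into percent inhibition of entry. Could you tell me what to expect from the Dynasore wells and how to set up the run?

That automatic percentage could exaggerate how much entry was blocked. Expect surface signal to fall along with internal signal, despite the anchors, though the cause is unknown. Add a surface stain before permeabilisation and a nuclear channel, then normalise each signal per cell and per cell area against its own vehicle control. If cells shrink or disappear, rerun with milder dosing or washing. If healthy cells have dimmer surfaces, try a particle dilution series in vehicle wells first, and score only the uptake shortfall at equal surface signal as impaired entry.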